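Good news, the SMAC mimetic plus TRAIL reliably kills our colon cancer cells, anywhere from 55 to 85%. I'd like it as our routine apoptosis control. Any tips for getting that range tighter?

I'd standardise cell density and TRAIL handling first, then choose a dose on the plateau of the killing curve, where small differences matter less.

- Seed a counted number 24 hours ahead and treat at 50 to 70% confluence, since crowding reduces TRAIL sensitivity. Keep to one serum lot and a window of about ten passages.
- Store one lot of TRAIL in single-use aliquots at -80°C, with carrier such as 0.1% BSA. Aliquot the SMAC mimetic too.
- Titrate TRAIL once from half to eight times your current dose, holding the mimetic constant. Use about twice the lowest dose that gives maximal killing.
- Fix the timing, for example one hour of mimetic before TRAIL, and always read at the same interval. If death is still rising then, read later. Caspase assays usually suit 3 to 6 hours and viability assays 16 to 24.
- For flow cytometry, pool the medium and washes with the attached cells, because lost floaters could account for much of your spread. Count all annexin V-positive cells.

Run it three to five times with a matched vehicle control, then set your acceptance range from those results. A spread of 10 to 15 percentage points is a reasonable goal, though your current range is already fine for simply showing that an assay detects apoptosis.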